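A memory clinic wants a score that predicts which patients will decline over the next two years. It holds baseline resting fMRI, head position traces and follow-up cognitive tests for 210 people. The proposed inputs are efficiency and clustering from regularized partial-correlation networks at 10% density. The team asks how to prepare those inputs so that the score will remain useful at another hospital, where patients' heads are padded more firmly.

A score built on motion-dependent features may transfer poorly, and graphical lasso features track motion at around 5–25% density, largely ceasing only above that.

Movement contributes to a shared fluctuation g, the global mean, so write each region as x = a + b·g + e. Least squares makes e uncorrelated with g. Therefore build the networks from e, which reduces motion dependence.

Entering g as another node leaves that dependence unchanged, possibly because the penalty shrinks its edges. Evidence in patients is lacking, so compare feature–displacement correlations and predictions with and without regression.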